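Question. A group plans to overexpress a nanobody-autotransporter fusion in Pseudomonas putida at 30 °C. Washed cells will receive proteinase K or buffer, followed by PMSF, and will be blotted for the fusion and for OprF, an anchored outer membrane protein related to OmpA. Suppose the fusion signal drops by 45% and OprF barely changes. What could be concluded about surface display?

Model answer. One firmly held component is being asked to vouch for everything else during a destructive step. Such steps can reach past their target, and poorly secured components go first. For example, the enzyme complex formate hydrogenlyase, purified without oxygen under some hydrogen, keeps its hydrogenase activity while losing nearly all of a loosely bound subunit, possibly because hydrogen weakens the contact. The healthy core says nothing about that loss.

Here OprF is the reassuring core. If the fusion disturbs the envelope, protease could destroy periplasmic fusion while largely sparing OprF, and the group would report internal protein as displayed.

Exposure is therefore undetermined. In E. coli expressing difficult fusions, OmpA can remain about 90% intact while soluble periplasmic SurA nearly halves, possibly because anchoring protects OmpA. For P. putida this is a suspicion that needs testing. Measure a soluble periplasmic protein in the same samples, first checking that it is digested in lysed cells. Calculate treated over mock for each protein. Only a fusion fraction clearly below the marker's supports exposure, which should then be confirmed by immunofluorescence on unpermeabilized cells, alongside displayed and periplasmic controls.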